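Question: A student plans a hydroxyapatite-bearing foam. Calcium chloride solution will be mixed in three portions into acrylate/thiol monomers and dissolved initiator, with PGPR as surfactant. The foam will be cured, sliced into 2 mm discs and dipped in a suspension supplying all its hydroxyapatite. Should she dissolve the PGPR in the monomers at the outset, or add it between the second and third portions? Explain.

Model answer: A recipe listing both particles and surfactant raises the question of whether they will interfere at the droplet surface. Where they stabilize an emulsion together, early surfactant can destabilize it, probably by altering particle wetting, while a small final dose can leave pores closed. Adding it before the last water can help there, although findings vary and each system needs checking.

Such interference requires particles to be present while the droplets form. Hers arrive after the polymer has set. During mixing there are no particles to modify and no shells to penetrate, and withholding PGPR would leave the first two water portions without an emulsifier.

She should therefore dissolve all the PGPR in the monomers at the outset, mix in each water portion until incorporated, and cure, slice and dip as planned.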